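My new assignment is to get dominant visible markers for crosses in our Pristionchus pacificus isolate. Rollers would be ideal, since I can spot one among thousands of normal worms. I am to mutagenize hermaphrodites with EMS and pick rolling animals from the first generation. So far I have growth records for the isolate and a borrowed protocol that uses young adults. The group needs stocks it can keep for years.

A marker is useless unless it is inherited, so those adults worry me. EMS adducts can wait several divisions before becoming mutations. In C. elegans, most dominant F1 candidates from treated adults fail to transmit, apparently because the mutation arises in only part of the embryo. Dosing around L2 lets it become established in the mother's germ cells first.

The chemistry should carry over, but I cannot assume the best stage or the timing does. Pristionchus molts once inside the egg, so I will follow a synchronized plate and choose young feeding larvae whose gonads are still small, with most germline divisions ahead.

After treatment, I will scatter them over many plates and search the whole brood. I expect small families of rollers, so duplicates are no reason to wait. I will single several per positive plate but credit each plate with one line at most.

To check the approach in this species, I will divide candidates with rolling progeny by all fertile candidates. A poor fraction means trying younger parents.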